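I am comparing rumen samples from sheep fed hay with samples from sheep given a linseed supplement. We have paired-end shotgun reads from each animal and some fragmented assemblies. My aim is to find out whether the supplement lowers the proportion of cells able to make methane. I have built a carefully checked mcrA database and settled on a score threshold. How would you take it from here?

I would build the analysis around mcrA, mcrB and mcrG together, since the enzyme needs all three. Good references cannot guarantee where a short read came from. Stray matches can multiply a marker's apparent abundance or reverse a diet effect, and mcrA alone would give you no warning. Whether it is inflated in your samples is something the partners will help establish.

First, confirm co-occurrence in rumen methanogen genomes and note copy numbers, as some carry a second isoenzyme. Then divide each gene's hits by its length and average copies per carrier. Divide that by the mean length-adjusted count of several single-copy genes, using references covering both bacteria and archaea.

Most importantly, check that the subunits give similar fractions in each sheep, point to the same methanogens, and respond alike to linseed. Trace any surplus through a broad protein search and neighboring genes in your assemblies, then recount the lineages common to all three.

If even one subunit still dissents, leave the diet effect unresolved and give every estimate. Actual methane output needs its own measurement.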